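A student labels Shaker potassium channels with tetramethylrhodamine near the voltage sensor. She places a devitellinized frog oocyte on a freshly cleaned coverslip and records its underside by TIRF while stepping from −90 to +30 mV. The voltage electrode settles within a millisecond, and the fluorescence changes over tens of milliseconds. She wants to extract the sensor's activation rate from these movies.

**Can she fit the rate directly?**
No. Membrane sealed against glass charges through a high resistance, so the imaged patch lags behind the electrode reading.

**Would making the glass less sticky with albumin suffice?**
Probably not. Charging time varies inversely with gap height, and albumin adds only a few nanometres. She needs a saline-filled cushion within TIRF's roughly 100 nm reach.

**What should she use?**
High-molecular-weight polyethylenimine works despite being cationic. She should apply about 8.6 mg/mL in saline for 30 minutes, rinse, keep it wet and verify charging speed with di-8-ANEPPS.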